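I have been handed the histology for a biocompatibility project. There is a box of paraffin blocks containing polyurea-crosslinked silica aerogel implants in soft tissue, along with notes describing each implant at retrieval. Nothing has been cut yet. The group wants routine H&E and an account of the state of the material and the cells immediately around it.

Both answers require the implant to be on the slide when I finish, so where could I lose it? It should tolerate the processor and cut at 5 µm, though I will need spare attempts. The weak point is the start of staining. I would ordinarily reach for Superfrost, then try silane or poly-L-lysine, but this aerogel slips easily from all three. I would be looking at tissue around a hole and might call it a cyst or resorption. I might also undercount cells that had left with the implant.

So I need glass coated with egg albumin before I touch the blocks. That should carry the material through H&E to the coverslip.

There is not much evidence behind the choice, and I want to see it work here. I will take one specimen section and some unimplanted aerogel through first, examining them before dewaxing and once coverslipped. That separates cutting or transfer losses from poor adhesion. The plain aerogel will also show me how much stain it takes up by itself.

If holes remain, I will consult the retrieval notes and recut. Any interface I cannot recover goes down as not assessable.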